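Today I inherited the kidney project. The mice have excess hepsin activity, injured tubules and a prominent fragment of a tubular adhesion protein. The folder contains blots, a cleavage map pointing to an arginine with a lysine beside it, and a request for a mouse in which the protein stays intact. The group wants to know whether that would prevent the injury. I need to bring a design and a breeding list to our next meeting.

The usual first move would be to swap both residues for alanine so that hepsin has nowhere to go. But I could gain almost no protection and end up with something close to a knockout. If those tubules failed, I could not tell whether hepsin or my edit was responsible.

I will therefore propose changing just the mapped arginine to glutamine, keeping the bulk without the charge. The lysine stays unless kidneys with excess hepsin still cut the mutant substantially.

Cells can help me throw out a bad construct, but I must not mistake normal levels, location and dimers for a working protein. My breeding list needs otherwise normal homozygotes, wild types, substrate nulls and hepsin nulls, all followed for survival, histology and filtration rate. If my line tracks the substrate nulls, I cannot use it for rescue. Defects shared with hepsin nulls would suggest that ordinary cleavage is useful. I will score rescue before any such problems start.

I am extrapolating from one protein, so even the glutamine line has to pass these checks.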